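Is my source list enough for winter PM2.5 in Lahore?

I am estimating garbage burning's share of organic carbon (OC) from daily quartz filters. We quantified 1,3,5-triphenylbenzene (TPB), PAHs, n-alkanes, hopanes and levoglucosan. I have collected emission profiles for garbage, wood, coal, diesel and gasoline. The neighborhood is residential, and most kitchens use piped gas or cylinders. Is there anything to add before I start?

Add natural gas combustion, which can also represent the cylinders if you have no LPG profile.

People often leave it out of a chemical mass balance because it has no tracer of its own and accounts for perhaps 1–2% of OC. They assume TPB fixes the garbage contribution regardless. In fact, garbage also responds to shared compounds such as benzo[ghi]perylene and the C30 and C32 alkanes. With a PAH-rich source missing, the model can turn up garbage to fill the gap, plausibly by one-third to two-thirds. That range has little evidence behind it, so don't use it as a correction.

Make the six-source model your base. Then run your original five with identical species and uncertainties, and tabulate both sets of contributions, since coal can climb too. Check whether calculated TPB overshoots measured TPB, and look at the modified pseudo-inverse normalized matrix to learn which species really control garbage.

The five-source version may explain more OC with nearly the same R² and χ². That does not make it more accurate. Present it as a sensitivity case.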